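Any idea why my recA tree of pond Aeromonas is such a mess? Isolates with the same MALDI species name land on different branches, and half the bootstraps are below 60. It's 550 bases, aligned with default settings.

Most likely the MALDI names are partly wrong, and your fragment is too short to resolve the tree. MALDI is reliable for Aeromonas as a genus but often confuses close species, such as A. hydrophila and A. dhakensis. Meanwhile, 550 bases of recA hold few informative sites, so low bootstraps are expected. Aeromonas also recombines readily, so even a well-supported recA branch can disagree with the species tree.

First, spend an hour excluding a sequence problem. Trim poor ends, check the chromatograms for double peaks, and confirm that all reads face the same way. Then translate the alignment. This fragment should align with essentially no gaps and no stop codons, so either suggests bad base calls. Default alignment settings are normally fine. Restreak and resequence anything that looks mixed, and BLAST anything on a very long branch.

Next, add recA from the type strains and build a maximum likelihood tree from the nucleotides, for example in IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps. Trust ultrafast values from about 95, or standard bootstraps from about 70, and collapse weaker branches.

If isolates group firmly with a type strain of another name, suspect the MALDI label. If those groups are solid and only the deeper branches are weak, the tree may be good enough for provisional identification. Low support among nearly identical isolates is also harmless. If even the type strains fail to separate, you need more sequence.

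In that case, I'd add gyrB and rpoD, inspect each gene's tree, and then concatenate them. An isolate that switches groups with strong support suggests recombination or a sample mix-up. Skip 16S, which barely separates Aeromonas species. The six-gene PubMLST scheme is better if you want to compare strains with other collections.

For names you intend to publish, sequence the genome of one isolate per cluster, plus any oddities, and compare with type strains using an ANI boundary of about 96%.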